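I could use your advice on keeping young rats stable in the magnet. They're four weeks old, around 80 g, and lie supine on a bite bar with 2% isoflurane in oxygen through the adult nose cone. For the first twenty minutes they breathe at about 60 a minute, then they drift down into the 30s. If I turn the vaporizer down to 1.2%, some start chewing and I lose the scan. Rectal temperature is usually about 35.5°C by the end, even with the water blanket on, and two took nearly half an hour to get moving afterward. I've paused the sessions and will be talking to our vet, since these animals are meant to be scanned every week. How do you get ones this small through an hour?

Your rats are most likely getting too deep as they cool. Hypothermia lowers the isoflurane requirement and slows recovery, while 1.2% is probably too big a step down. I'd take this plan to your vet:

1. Hold them at 36.5 to 37.5°C from induction onward. Prewarm the cradle, cover the body and tail, and add warm air controlled by the rectal probe.
2. Reduce isoflurane before breathing slows. After positioning at 2%, drop by 0.1 to 0.2% every five minutes toward 1.5 to 1.7%, aiming for 50 to 70 breaths a minute.
3. Fit a smaller cone, since a loose one dilutes the anesthetic and excess dead space causes rebreathing. Use about 0.8 L/min, with 30 to 50% oxygen to limit lung collapse.
4. Scan prone if the coil allows, with the neck straight, tongue forward and chest tape loose.

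Try one on the bench with a pulse oximeter first. If breathing holds at 37°C, cooling was the cause. If it still slows, reduce the dose, and if it is labored, check the airway. Agree on stopping limits, such as breathing persistently below 40, saturation below 90% or temperature below 36°C.

Use eye ointment, don't fast them, and give about 0.8 mL of warm saline subcutaneously. In a warmed cage they should move within about ten minutes. If they remain unstable, shorten sessions to 30 minutes until they are bigger.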